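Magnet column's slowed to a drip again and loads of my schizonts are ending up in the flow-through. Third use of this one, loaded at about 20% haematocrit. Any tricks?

It's most likely partly clogged from reuse and overloaded, and 20% haematocrit makes both worse. Take a fresh column and load at about 5%. Keep today's flow-through warm, spin it down and rerun it, as those schizonts should be recoverable if you're quick.

For the next run:

1. Remove clumps. Resuspend thoroughly and pass the culture through a 30 to 40 µm strainer. Free haemozoin also sticks to the matrix, so pellet and wash the cells first if many schizonts have burst.
2. Stay within capacity. For an LS column, about 1 mL of packed cells at 2 to 3% schizonts is a reasonable starting load. Split richer cultures across columns, since dilution won't cure saturation.
3. Keep air out. Pre-wet with warm, degassed medium, because cold medium releases bubbles as it warms in the matrix. With a CS or D column, fill from below and never let it run dry.
4. Control the flow. Seat the column fully in the magnet and load by gravity, or at roughly a drop every second or two with a stopcock. Wash until clear, then elute off the magnet.

To find the cause, run plain medium through first. If that's slow, it's debris or air. If it only slows with cells, the load is too thick or clumpy. Smear early and late flow-through too: losses only towards the end mean saturation, while losses throughout suggest channelling, poor seating or parasites with too little pigment.

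If you have no spare, take the column off the magnet and flush firmly with warm medium, then water to lyse trapped cells, then plenty of medium before loading. For storage, rinse straight after use with water and ethanol and dry it completely, since damp columns rust. Bin it if it stays slow or brown.

Failing that, layer the culture over 60 to 65% isotonic Percoll, spin at about 1,300 g for 10 minutes with low brake, and wash the interface band twice.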